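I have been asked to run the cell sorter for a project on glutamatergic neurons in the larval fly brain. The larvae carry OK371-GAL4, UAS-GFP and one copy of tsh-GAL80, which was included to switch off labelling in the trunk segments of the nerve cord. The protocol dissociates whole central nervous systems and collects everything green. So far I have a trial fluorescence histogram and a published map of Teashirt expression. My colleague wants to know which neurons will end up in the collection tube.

The usual answer would be the driver's pattern minus the Teashirt domain, but that can overstate what is removed. GAL80 inhibits by binding GAL4, so a strongly driven motor neuron could remain green even though it contains Teashirt. The sorter would collect it, and my histogram cannot tell me where it came from.

I need to look before dissociating anything. First I will tabulate driver brightness and detectable Teashirt for each cell group. I will provisionally expect loss where Teashirt is present and driving is moderate, expect retention where it is absent, and flag the brightest groups as possible escapers.

The decisive step is imaging intact nervous systems of the exact sorting genotype beside siblings lacking GAL80. I will counterstain for Teashirt and examine the segmental nerves too, because green axons can reveal cells I would miscount.

If trunk neurons persist, I will try a second GAL80 copy and look again, or cut away the cord before dissociation. I do not know whether this pairing leaks, so the tube's label will follow the images.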